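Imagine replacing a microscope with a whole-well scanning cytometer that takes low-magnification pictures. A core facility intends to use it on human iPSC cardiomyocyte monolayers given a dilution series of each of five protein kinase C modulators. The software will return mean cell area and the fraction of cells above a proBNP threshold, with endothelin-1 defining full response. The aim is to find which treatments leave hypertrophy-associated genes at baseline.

Ordinarily, vehicle-like scans are scored inactive, but scans do not measure RNA. Area records outlines, and the positive fraction records protein crossing a threshold. Neither must follow transcripts, and endothelin-1 tests only strong responses. At 10x in one human line, roughly two- to fivefold inductions can go unseen, for reasons still unsettled. Expect that risk with this scanner too.

It follows that baseline expression needs direct measurement. Run 24-hour qPCR and calculate fold change as 2^(−ΔΔCt), relative to reference genes and vehicle, across independent differentiations. Judge each treatment on both NPPA and NPPB.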